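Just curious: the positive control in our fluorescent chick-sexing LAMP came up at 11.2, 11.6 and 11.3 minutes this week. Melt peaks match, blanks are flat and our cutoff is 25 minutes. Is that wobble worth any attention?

No, that's very good repeatability. A spread of 0.4 minutes is just 24 seconds, which small differences in pipetting, setup time or block temperature easily explain. With matching melts, flat blanks and over 13 minutes to spare before the cutoff, you can carry on as you are.

If you'd like an easy way to recognise a real change in future, this is enough:

1. Log the control time and reagent lot for each run, keeping the threshold settings the same. After about 20 runs, the mean plus or minus three standard deviations gives you your own normal range. Until then, a minute or so either way is a reasonable guide.
2. Take a look if the time jumps by a couple of minutes or creeps later over five or six runs. Try a fresh control aliquot first, since dilute DNA suffers with repeated thawing, then fresh primers and master mix.
3. When you change lots, run old and new side by side once, so any small step in timing already has an explanation.

Freezing the control in single-use aliquots will help keep the numbers this tight.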